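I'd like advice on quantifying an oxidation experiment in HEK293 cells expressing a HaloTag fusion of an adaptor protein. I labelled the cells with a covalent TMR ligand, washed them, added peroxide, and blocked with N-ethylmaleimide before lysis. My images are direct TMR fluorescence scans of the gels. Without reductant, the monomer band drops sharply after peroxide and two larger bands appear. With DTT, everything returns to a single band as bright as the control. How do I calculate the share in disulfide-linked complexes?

Ordinary densitometry will do this. A fading monomer can mislead on an immunoblot, where a reversible modification may stop the antibody from recognizing protein that is still at monomer size. Your signal comes from a dye attached covalently before treatment and read in the gel. No antibody has to bind, so labelled protein is visible wherever it runs, and you can use the lanes you have.

1. Choose scans with no saturated pixels. Run a short dilution series if you have not already established the scanner's linear range.
2. Draw boxes around the monomer and around all the signal above it, including any smear and material at the well. Leave out free dye at the front.
3. Subtract local background from each box. Call the monomer signal M and the summed upper signal U.
4. Calculate U/(U + M) for each non-reducing lane. Every labelled adaptor carries one dye, so this is the fraction of labelled adaptor in larger species. Do not divide a dimer's signal by two.
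5. Make the same calculation for the matching DTT lane, and subtract any fraction that resists reduction. What remains is your estimate of the disulfide-linked share.
6. As a routine recovery check, compare U + M between reduced and non-reduced aliquots, allowing for loading. Similar totals indicate that little material was lost on entering the gel.
7. Repeat for untreated cells and for independent cultures, then report both conditions with their spread.

Describe the result as the fraction of labelled fusion protein in DTT-sensitive complexes. The band sizes alone will not tell you whether the adaptor is joined to itself or to other proteins, and an expressed fusion may behave differently from the native protein. Within those limits, you can read the signal that has left the monomer and appeared above it as complex formation.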